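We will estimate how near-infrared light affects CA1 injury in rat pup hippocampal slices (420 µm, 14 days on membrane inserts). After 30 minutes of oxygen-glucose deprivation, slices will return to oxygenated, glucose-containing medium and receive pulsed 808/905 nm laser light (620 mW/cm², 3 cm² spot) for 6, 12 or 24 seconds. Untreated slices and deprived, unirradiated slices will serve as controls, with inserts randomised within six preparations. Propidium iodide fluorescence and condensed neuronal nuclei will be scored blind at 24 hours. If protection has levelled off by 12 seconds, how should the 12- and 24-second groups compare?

Let's put the doses on the board. Taking 620 mW/cm² as the time-averaged irradiance, we deliver about 3.7, 7.4 and 14.9 J/cm². Near-infrared treatment is usually applied to bulky, perfused tissue, where overlying layers attenuate the light and blood carries heat away. Our slices have neither protection, so we should ask whether the longest exposure could injure neurons and cancel some benefit.

For that, we would need warming of a few degrees, probably sustained. But a thin, essentially bloodless slice absorbs very little at these wavelengths, as does the medium. With a rough absorption coefficient of 0.1 per centimetre, 15 J/cm² deposits 1.5 J/cm³, raising the temperature by about 0.4°C even with no cooling. Several times that absorption would still give only a degree or so, briefly. The photons also carry too little energy for ultraviolet-type damage, and an ordinary pulsed therapy beam spread over 3 cm² is far below ablative intensities. Laser injury is therefore unlikely to contribute appreciably to either readout.

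We might also wonder about a biphasic response, since light-induced protection can fade at high doses. That would require the useful window to close within one doubling of a modest dose. It is possible, but nothing here points to it, and a plateau by 12 seconds doesn't imply a decline by 24.

We should therefore expect the 12- and 24-second groups to look about the same, with similar CA1 propidium iodide fluorescence and similar counts of condensed nuclei. Both should show less injury than deprived, unirradiated slices, though probably more than untreated controls.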